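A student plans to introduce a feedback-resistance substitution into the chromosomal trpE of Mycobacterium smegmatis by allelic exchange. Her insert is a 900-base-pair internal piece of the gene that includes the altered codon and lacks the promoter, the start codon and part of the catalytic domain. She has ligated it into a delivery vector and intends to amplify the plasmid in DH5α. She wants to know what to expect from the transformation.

A clone appears when a cell takes up a plasmid and then grows. Uptake is indifferent to a point mutation, so any bias against it must arise afterward. Such bias can occur when hsp60 drives complete, feedback-resistant TrpE in E. coli, which justifies electroporating those ligations directly into mycobacteria. This insert is a promoterless fragment that cannot encode a working enzyme, so the substitution cannot disturb the host's metabolism. Ordinary recovery is therefore expected. She should transform DH5α, miniprep several colonies, sequence the insert, and proceed with the exchange.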